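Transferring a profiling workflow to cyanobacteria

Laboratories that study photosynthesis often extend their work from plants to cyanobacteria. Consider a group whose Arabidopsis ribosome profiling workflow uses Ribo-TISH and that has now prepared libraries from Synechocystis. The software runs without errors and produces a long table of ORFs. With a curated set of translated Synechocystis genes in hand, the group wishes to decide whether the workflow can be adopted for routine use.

An acceptance test must be sensitive to ORF length. Applied to bacteria, Ribo-TISH commonly reports short internal segments of genes, possibly in part because bacterial footprints have weak triplet periodicity. A segment in the correct frame necessarily terminates where its parent gene does. Agreement at the stop codon therefore says little about how much was recovered, and accepting any overlap can overstate sensitivity roughly tenfold.

The appropriate criterion is reciprocal overlap. For a coding region of length G and a same-strand prediction of length P that share S bases, calculate:

R = min(S/G, S/P)

Assign each curated gene its highest R, or zero if nothing overlaps it. Sensitivity is the proportion of genes with R of at least 0.7, a customary cutoff. Tabulate the proportions at 0.01 and 0.9 beside it. Where frame matters, demand an identical stop as well.

A workflow that predicts whole genes gives three similar proportions. One that truncates them scores well only at 0.01, and the affected loci should be viewed to confirm the cause. Evidence on the size of this effect is limited, so it should be measured for each new organism.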